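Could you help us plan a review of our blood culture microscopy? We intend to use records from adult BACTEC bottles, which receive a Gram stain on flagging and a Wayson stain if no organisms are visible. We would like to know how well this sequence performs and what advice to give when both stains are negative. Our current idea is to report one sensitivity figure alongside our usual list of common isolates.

Build the review around individual species. A single sensitivity will look reassuring because staphylococci and Escherichia coli are common and reliably seen. Candida albicans slips past both stains in at least a tenth of cases, so your usual list will misdescribe the misses. In adult BACTEC FX cultures, about half of those isolates are yeasts, almost entirely C. albicans, and about a third are Gram-positive cocci.

First, retrieve a year or more of flagged cultures with their final identifications. Give each species a row with three columns: detected by Gram, detected only by Wayson and undetected. Divide the last column by the row total for its double miss rate.

Next, set each species' share of the undetected isolates beside its share of all positives. Make a second table counting patient episodes, since repeated cultures from a few candidemic patients could exaggerate the yeast share.

Until those tables are ready, subculture and reload every double-negative bottle. Advise clinicians that most stay sterile, but that if one grows they should think of C. albicans before staphylococci.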